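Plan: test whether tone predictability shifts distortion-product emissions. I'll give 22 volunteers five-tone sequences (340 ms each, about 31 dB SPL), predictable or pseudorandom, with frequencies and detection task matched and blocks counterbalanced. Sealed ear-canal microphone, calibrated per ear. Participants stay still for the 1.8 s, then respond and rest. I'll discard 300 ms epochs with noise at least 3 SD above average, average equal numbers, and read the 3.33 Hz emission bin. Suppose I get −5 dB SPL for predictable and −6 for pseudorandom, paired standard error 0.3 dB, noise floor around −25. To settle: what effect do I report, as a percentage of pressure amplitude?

Your method was developed for steady tones in the sealed ears of quiet listeners. It relies on a stable probe, an emission that lasts through the analysis window, and noise that averages down. Your recordings have those properties. A 300 ms window fits inside each 340 ms tone and gives your 3.33 Hz bin width, frequencies are matched, and responses come after the sound.

The main thing I would question is whether people fidget more in one condition, adding noise to the emission bin. Your emissions sit 19 to 20 dB above the floor, so noise contributes about 1% of the power, or roughly 0.05 dB. To lift −6 to −5 dB, noise in the predictable condition would have to reach about −12 dB SPL, some 13 dB above your floor. That is implausible with still participants, epoch rejection and equal averaging, and it would be obvious in neighbouring bins. Movement could also shift the probe, but counterbalancing makes a consistent bias towards one condition unlikely.

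Pressure amplitude scales as 10^(dB/20), so your 1 dB difference is a ratio of 1.122. Report that emission pressure amplitude was about 12% higher for predictable than for pseudorandom sequences. With 21 degrees of freedom, the 95% confidence interval is about 0.4 to 1.6 dB, or roughly 4% to 21%.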